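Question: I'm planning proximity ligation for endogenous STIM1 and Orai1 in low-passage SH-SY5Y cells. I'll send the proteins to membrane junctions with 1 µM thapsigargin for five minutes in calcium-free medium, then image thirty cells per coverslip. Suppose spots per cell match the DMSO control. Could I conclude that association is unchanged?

Best answer: Your stimulus concentrates things in small places, and a detector that can't separate neighbours records them as one larger event. Fly physiologists meet this when several vesicles, probably released together, pass for one and make release estimates too low.

Your equivalent would be new pairs joining a spot you've already counted, hiding a real response. That mechanism is untested, but under your conditions spots can grow while their number holds steady. So a flat count wouldn't establish your conclusion.

Counts do rise in some labs, so test your own system first. Process stimulated and DMSO controls together, avoid saturation, and apply one threshold. Export count, mean spot area and integrated intensity, then commit to whichever separates the controls most reliably across independent pilots.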